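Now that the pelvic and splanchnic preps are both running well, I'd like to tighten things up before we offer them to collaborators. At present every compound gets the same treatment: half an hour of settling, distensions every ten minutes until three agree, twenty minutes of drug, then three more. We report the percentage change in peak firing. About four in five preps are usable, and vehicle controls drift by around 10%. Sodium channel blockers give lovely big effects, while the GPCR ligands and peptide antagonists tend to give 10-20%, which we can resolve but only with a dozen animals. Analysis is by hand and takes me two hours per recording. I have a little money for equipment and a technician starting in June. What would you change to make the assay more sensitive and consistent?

I'd first give the modulators more to act on. Many GPCR ligands and peptide antagonists affect sensitisation more than normal mechanotransduction, so test inhibitors against a submaximal challenge, such as bradykinin (try 0.1 to 1 µM) or inflammatory soup. Compare separate preps, because these responses desensitise. Keep your current protocol for channel blockers, and use colitis tissue when disease relevance matters.

Brief distensions probably release too little substance P to test drugs against its release or signalling. For those, try splanchnic preps at 1 mL/h: two 40 mmHg reference ramps, drug or vehicle, then one ramp to 120 mmHg over about ten minutes, normalised to the second reference. This is supraphysiological and unproven for pelvic afferents or other peptides, so validate it with 10 µM aprepitant.

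Next, replace peak firing, which is noisy and can saturate, with the full pressure-response curve. Use baseline-subtracted area as the primary endpoint, with low and high pressure bands as secondary measures. Try this on existing recordings first, as it costs no animals. Spike sorting in few-fibre recordings can also expose effects confined to one subpopulation.

Spend the money on programmable distension with timed valves, then feedback temperature control if you lack it. Log volume too, so that compliance changes aren't mistaken for nerve effects. For peptides, add 0.1% BSA and check whether 40 minutes beats 20.

Have the technician script the analysis in Spike2 or Python and validate it against your hand scoring. Fix acceptance criteria in advance, such as three baselines within 10%, and interleave blinded vehicle and reference compound runs.

Your 80% yield and 10% drift are respectable, so I wouldn't chase either. Recalculate group sizes from a pilot before quoting numbers to collaborators.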